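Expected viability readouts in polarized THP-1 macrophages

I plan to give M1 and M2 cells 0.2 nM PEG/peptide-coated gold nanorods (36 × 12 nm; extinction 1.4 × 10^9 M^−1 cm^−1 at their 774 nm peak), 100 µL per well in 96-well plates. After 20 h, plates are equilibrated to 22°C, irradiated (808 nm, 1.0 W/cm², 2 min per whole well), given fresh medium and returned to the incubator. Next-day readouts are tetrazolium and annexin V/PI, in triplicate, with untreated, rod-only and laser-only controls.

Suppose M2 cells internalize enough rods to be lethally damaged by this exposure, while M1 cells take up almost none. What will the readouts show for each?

Gold nanorods turn absorbed near-infrared light into heat wherever they are. Because the medium is changed only after irradiation, free rods will warm the whole well, and enough warming would kill cells regardless of uptake.

The size of that effect can be estimated. At 0.2 nM, peak extinction is 0.28 per cm. A 100 µL volume in a 0.32 cm² well is about 0.31 cm deep, giving an absorbance near 0.09, so at most 18% of the light is absorbed. The laser delivers about 38 J, of which up to 7 J heats liquid with a heat capacity of 0.42 J/°C. That is a rise of roughly 16 to 17°C with no heat loss, taking the well from 22°C to about 39°C. The real temperature will be lower because 808 nm is off the peak and the plate draws heat away. Two minutes of this will not kill the cells.

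The readouts will therefore follow uptake. Irradiated, rod-treated M2 wells will show a large fall in tetrazolium signal and many annexin V-positive cells, most probably also PI-positive by the next day. M1 cells given the same treatment will retain near-control tetrazolium signal and remain largely negative for both stains. Rod-only and laser-only controls of both types should resemble their untreated counterparts.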